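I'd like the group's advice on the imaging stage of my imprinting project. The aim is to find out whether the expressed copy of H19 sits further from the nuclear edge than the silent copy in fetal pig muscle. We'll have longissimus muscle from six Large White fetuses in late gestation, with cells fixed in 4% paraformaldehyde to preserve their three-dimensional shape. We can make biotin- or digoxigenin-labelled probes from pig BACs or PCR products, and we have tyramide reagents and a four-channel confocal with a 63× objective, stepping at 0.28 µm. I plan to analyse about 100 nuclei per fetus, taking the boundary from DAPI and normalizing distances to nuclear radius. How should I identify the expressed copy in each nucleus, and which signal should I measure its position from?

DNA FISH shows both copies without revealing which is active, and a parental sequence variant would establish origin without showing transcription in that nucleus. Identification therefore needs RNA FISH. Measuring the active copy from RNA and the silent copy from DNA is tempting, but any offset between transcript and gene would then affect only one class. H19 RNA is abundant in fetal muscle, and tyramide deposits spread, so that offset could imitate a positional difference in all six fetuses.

Measuring both copies from DNA cures a small offset, but a large one would undermine identification itself. Released RNA could collect anywhere, even beside the silent copy, so the nearest locus need not be its source.

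Whether that happens cannot be inferred from the design. Experimental data from fetal pig muscle, though still sparse, suggest that most single H19 spots, roughly three quarters, lie away from both loci. Keeping only the close ones would leave a selected minority of uncertain meaning. Nascent RNA from neighbouring IGF2 does stay by its gene, and it marks the paternal chromosome, where H19 should be silent.

The recommended tag is therefore IGF2 RNA, detected in undenatured cells with a gene-specific probe and tyramide. Follow with RNase, denaturation and a differently labelled BAC for the region. In nuclei with two DNA spots and one tagged copy, the untagged copy is the presumed maternal, H19-expressing one. This relies on reciprocal imprinting and does not prove H19 transcription in that nucleus. First hybridize pilot slides for each RNA with the DNA probe, confirming that IGF2 spots fall within about 1 µm of a locus and recording how often H19 spots do. Measure both DNA centroids to the DAPI boundary, and analyse normalized paired differences with the fetus as the replicate.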